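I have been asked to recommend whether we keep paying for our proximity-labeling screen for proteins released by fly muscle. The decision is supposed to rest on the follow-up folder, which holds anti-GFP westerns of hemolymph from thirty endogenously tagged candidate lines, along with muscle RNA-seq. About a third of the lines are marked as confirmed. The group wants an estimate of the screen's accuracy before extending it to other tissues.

Calling the screen one-third accurate would assume that these blots see everything that circulates. They could miss half or more, because GFP can spoil folding or secretion, get cleaved off, or be lost in background. Evidence for that figure is slim, so my recommendation needs our own measurement.

First, I'll obtain at least five independently established hemolymph proteins as endogenous GFP lines, and more if possible. They must resemble the candidates in tagging and cover their abundance, size and processing. An all-abundant panel would probably make the screen look unfairly poor.

Second, I'll bleed, load and probe panel and candidates identically, adding untagged animals for background and an intracellular GFP line for leakage.

Third, every line gets one rule. Detection means a reproducible band at the fusion's size, missing from untagged animals and stronger than leakage. Everything else is "not detected, inconclusive."

Fourth, blank panel members stay in the denominator, since they are the misses I'm measuring. If all are blank, I'll troubleshoot before going further.

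Fifth, with k of n detected, sensitivity is s = k/n and the false-negative rate is 1 − s. I'll report the 95% Wilson interval for s, [k + 1.92 ± 1.96√(k(n − k)/n + 0.96)]/(n + 3.84), expecting it to be wide.

Sixth comes the comparison that drives the decision, our confirmed count against 30 × s. If s were one third, a flawless screen would give about ten bands, so our tally would be no reason to cancel, although it would validate none of the blanks. If s were near one, I would suspect false candidates or an overly easy panel.

Seventh, I'll compare transcript levels of detected and undetected lines with a Mann–Whitney test. I can't assume that expression predicts the misses.

Important blanks can then go to enrichment or tagged overexpression in muscle, though overexpression would show only that they can enter circulation.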